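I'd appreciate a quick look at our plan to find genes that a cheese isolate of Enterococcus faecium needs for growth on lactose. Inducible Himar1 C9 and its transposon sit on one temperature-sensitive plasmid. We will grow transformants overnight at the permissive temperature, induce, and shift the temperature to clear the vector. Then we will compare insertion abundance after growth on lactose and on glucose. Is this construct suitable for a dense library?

Yes, C9 is the right first choice. It becomes a concern when cells must maintain it with its transposon through prolonged passage. In at least one strain of Chlamydia trachomatis, such transformants are gone after roughly four to six rounds under selection, which is why the gentler E137K is used there. You have a single overnight expansion on a temperature-sensitive plasmid, and C9 produces dense E. faecium libraries after that sort of brief growth. A weaker enzyme would sacrifice activity for no clear benefit.

Start from a few fresh transformants and grow them under selection as planned. Induce, raise the temperature, and recover mutants on the transposon's antibiotic. Patch a sample onto the backbone's antibiotic to confirm that the vector has gone, and sequence an aliquot to assess coverage.

Freeze the pool, then inoculate replicate lactose and glucose cultures with enough cells to preserve its diversity. Harvest them after similar numbers of generations and compare normalized counts for each gene. Go ahead with the C9 plasmid you have.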